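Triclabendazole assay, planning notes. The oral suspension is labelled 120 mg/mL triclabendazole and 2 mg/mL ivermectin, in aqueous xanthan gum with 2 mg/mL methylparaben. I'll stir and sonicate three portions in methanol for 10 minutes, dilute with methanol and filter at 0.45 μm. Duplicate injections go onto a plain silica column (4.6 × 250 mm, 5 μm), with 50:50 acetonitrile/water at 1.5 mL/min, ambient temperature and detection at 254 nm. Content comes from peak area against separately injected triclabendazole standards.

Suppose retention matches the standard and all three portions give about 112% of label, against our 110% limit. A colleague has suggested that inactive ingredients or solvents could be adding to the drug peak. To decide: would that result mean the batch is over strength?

Your colleague's suggestion depends on whether this column separates anything. Plain silica in 50:50 acetonitrile/water has no bonded phase to retain hydrophobic compounds, and that much water suppresses both normal-phase and HILIC retention. Triclabendazole, methylparaben and ivermectin will probably all emerge near the void, at roughly two minutes. Matching the standard's retention would then say nothing about peak purity, and all three portions would share the same bias.

The interference need only add about two percentage points to take you over the limit. Methylparaben is just 1.7% of the triclabendazole mass, but it is a small molecule with its absorption maximum almost exactly at 254 nm, whereas triclabendazole is heavier and is being measured away from its band near 305 nm. As a rough estimate, methylparaben absorbs three to five times more per milligram here, adding five to eight points. Ivermectin could add another one or two. Neither is in your standards, so the error does not cancel, and it could explain much of the excess.

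The solvents and gum are less worrying. Methanol absorbs very little at 254 nm, and its injection disturbance should be similar for standards prepared in methanol. Xanthan has no strong chromophore and should largely precipitate and be filtered out.

So 112% would not establish that the batch is over strength. The likelier explanation is co-elution, with true content roughly 102 to 106%, although that estimate cannot be used to release it. Inject methylparaben and ivermectin at their sample concentrations, or a placebo containing both, and check for area at the drug's retention time. Then re-assay on a C18 column with demonstrated resolution and spiked-placebo recovery, preferably near 300 to 305 nm, where both contribute little. Hold the batch and document the original result until that investigation is complete.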